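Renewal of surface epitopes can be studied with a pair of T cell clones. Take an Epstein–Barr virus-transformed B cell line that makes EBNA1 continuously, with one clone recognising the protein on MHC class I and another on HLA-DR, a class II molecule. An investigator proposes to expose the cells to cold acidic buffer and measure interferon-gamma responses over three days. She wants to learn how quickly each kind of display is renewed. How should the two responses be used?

Most people would follow class I and hold class II as an unaffected reference. In these B cells, however, 20 minutes on ice at pH 3.1 removes T cell-detectable epitopes from both, and the cells survive to present again. That reference would itself be changing.

Give this treatment in citrate–phosphate buffer, neutralise with excess medium, wash and reculture. Fix samples immediately and daily, so that display cannot change during the assay. Subtract the response to antigen-negative targets, and plot each clone's recovery against its own response to untreated cells collected at the same time.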